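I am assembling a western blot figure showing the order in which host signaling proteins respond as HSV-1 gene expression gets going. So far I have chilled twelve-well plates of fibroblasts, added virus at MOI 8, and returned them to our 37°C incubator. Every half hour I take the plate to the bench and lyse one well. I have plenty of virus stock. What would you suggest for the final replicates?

Hold the infection at a steady 39°C, with each time point on its own plate. The extra two degrees are the best way to make cells begin viral expression together, while repeated bench trips cool them and disturb the timing. At present each lane combines leaders and stragglers. Chilling cannot prevent this, since they apparently diverge largely after nuclear entry.

Spend some stock on MOI 20, too. You will infect scarcely more cells, but the median cell will trail the first by less. Allow an hour's binding at 4°C, rock four times at even intervals, wash once in cold PBS, and time everything from a fast shift to 39°C. Practice the warming on a blank well with a probe, and blot time-matched 39°C mocks beside your samples.

Fibroblasts need their own check, as this advice leans on Vero cells and a promoter that responds to heat. Compare cell-to-cell onset of a native viral protein at both temperatures. If your signaling question requires 37°C, keep it and accept coarser ordering.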